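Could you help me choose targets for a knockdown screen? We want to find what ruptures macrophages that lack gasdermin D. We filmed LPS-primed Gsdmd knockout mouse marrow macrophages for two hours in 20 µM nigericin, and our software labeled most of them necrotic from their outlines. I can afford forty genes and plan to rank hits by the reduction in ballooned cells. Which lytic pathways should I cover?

Those outlines reflect both the cell's death program and whatever the stimulus does to its volume. Nigericin can balloon these knockouts despite active apoptotic caspases, probably through osmotic imbalance. Your screen might therefore chase a lytic pathway in cells undergoing apoptosis. Findings vary between laboratories, so check before ordering anything.

1. Repeat the movies with 5 mM ATP, the better trigger for reading shape, alongside nigericin. Include wild-type cells and an ATP well with NLRP3 inhibited.
2. Load a caspase-3/7 substrate and 0.1 µg/mL propidium iodide two hours beforehand. Capture a baseline, then frames every few minutes, continuing beyond two hours.
3. Subtract each cell's substrate onset time from its propidium onset time. Pyroptotic cells also cleave the substrate, so positivity alone decides nothing.
4. Label cells apoptotic if they shrink and fragment with a delay clearly above the wild-type spread. Label swelling with coincident signals primary lysis, flag disagreements, and disregard passing blebs.

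If ATP reveals apoptosis, confirm caspase-3 and caspase-8 cleavage by blot. Then build your gene list around that pathway, treating later rupture as secondary necrosis.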